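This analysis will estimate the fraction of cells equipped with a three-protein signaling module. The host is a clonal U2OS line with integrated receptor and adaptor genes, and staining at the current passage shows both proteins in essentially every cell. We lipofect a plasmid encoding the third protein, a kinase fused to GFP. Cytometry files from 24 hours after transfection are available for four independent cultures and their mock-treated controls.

GFP-positive cells will be counted as having the full module. A lone marker overcounts complete cells when several plasmids are transfected together, since a cell can express one without the others. Here only the kinase is delivered transiently, it carries the marker itself, and the other two proteins are already present throughout the clone. We will therefore gate live singlets, set the GFP threshold from mock controls, and divide positive events by total live singlets. We will report the mean and standard deviation across cultures without further adjustment.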